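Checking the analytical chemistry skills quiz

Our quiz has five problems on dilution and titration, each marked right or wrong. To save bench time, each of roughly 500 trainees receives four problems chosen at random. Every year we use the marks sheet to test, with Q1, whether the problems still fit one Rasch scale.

1. Never enter a trainee's likeliest mark for an unassigned problem. Such marks are unnaturally consistent, even after refitting, and can make Q1 frequently fail a valid quiz despite random assignment.
2. Fit only earned marks, using marginal maximum likelihood, because this keeps false failures much nearer the chosen significance level.
3. If a full sheet is essential, draw "right" with probability 1/(1 + exp(difficulty − ability)), which preserves natural scatter.
4. Confirm the false failure rate on simulated quizzes with our allocation, because evidence for this design is limited.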